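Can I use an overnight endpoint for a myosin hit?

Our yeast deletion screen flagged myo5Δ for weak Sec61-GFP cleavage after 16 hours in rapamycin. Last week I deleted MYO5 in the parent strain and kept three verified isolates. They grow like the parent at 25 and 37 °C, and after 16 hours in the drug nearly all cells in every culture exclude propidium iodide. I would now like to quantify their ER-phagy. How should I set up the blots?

Best answer: Use the standard 16-hour assay.

The endpoint needs changing when a knockout cannot survive it. That happens with severe actin-patch defects, such as loss of End3 or of both type I myosins. A library copy of a sick mutant can conceal the danger, probably because it has picked up suppressors during passage. Your isolates, however, are newly made and remain alive through the full treatment. They also retain Myo3, the other type I myosin. You have no need for a degron or a shorter assay.

1. Grow the three isolates and the parent, all carrying Sec61-GFP, to log phase in the same medium. Include an autophagy-deficient control such as atg1Δ to show background cleavage.

2. Collect an untreated sample from each culture. Add rapamycin to 200 ng/mL and collect again at 16 hours.

3. Extract protein from equal amounts of cells and blot for GFP. Keep both the fusion band and the free GFP band within the detector's linear range.

4. For each lane, calculate free GFP / (free GFP + fused GFP). Divide that fraction by the value for the treated parent on the same blot. A result below one means that less reporter was processed than in wild type.

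5. Repeat with independent cultures on separate days, and check that the isolates agree.

6. Measure bulk autophagy in the same backgrounds, using either GFP-Atg8 cleavage in separate reporter strains or Pho8Δ60 activity.

If ER reporter cleavage is reduced while bulk autophagy is intact, you have support for a selective defect. If both are reduced, the problem is more general. In either case, your cells are alive at harvest, so you can read the blots in the usual way.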